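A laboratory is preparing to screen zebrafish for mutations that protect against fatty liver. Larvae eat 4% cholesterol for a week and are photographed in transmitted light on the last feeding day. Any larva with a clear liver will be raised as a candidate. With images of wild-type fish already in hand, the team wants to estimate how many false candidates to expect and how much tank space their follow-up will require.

A liver looks dark only when its droplets scatter enough light. Let s(t) be the probability that a susceptible larva looks dark after t hours without food. Among N susceptible larvae, the expected number falsely called protected is

F = N × [1 − s(t)].

Tank demand therefore depends on scoring time. In freshly fed fish, s is roughly two thirds, making F about N/3, enough to swamp rare mutants. One day of fasting raises s only slightly, whereas two days bring it near one. Extra dietary cholesterol cannot substitute for that wait.

It follows that the team should transfer larvae to food-free water after the last meal and select candidates 48 hours later, under fixed imaging conditions.

This reasoning requires darkness to reflect diet-induced lipid. Siblings given plain food must therefore remain clear through the same fast, and a stained subset should confirm fat.

Because s is only roughly known and varies by strain, estimate it from individual wild types imaged at 0, 24 and 48 hours before allocating tanks. Confirmed mutants will be protected specifically against fasting-associated steatosis.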